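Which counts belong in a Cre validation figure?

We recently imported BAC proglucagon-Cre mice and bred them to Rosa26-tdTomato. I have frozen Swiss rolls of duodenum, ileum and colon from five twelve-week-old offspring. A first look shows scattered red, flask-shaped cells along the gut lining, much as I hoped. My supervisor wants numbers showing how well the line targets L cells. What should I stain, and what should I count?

A cell turns red if it, or any ancestor, made enough Cre to recombine the reporter. With this driver, that includes both L cells and hormone-negative mesenchymal cells that become visible in villus cores after birth. Counting only the lining therefore inflates specificity and overlooks cells that can apparently cause a knockout phenotype, although that evidence is limited to a tumour suppressor.

Stain for GLP-1, vimentin and α-smooth muscle actin. You need both mesenchymal markers because some core cells show one and some the other. Keep separate tallies for epithelium and lamina propria, and include the proximal duodenum. Look through many villi for red spindles and lacteal-like strands, which come in clusters. Some L cells express vimentin too, so judge position, shape and hormone together, using confocal stacks where cells overlap.

Report three numbers per mouse and region:

- Coverage is red GLP-1 cells divided by all GLP-1 cells.
- Specificity is red GLP-1 cells divided by all red cells in both compartments.
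- Core labelling is villi with red cores divided by villi examined.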